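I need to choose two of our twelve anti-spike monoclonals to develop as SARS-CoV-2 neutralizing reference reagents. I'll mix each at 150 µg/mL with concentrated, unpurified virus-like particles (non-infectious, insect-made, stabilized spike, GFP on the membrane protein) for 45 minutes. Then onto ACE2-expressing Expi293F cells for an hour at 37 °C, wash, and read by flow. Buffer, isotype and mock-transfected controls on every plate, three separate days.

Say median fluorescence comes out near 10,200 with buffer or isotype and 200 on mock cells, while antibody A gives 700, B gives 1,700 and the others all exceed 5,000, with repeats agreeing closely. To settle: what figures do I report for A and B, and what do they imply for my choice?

Your signal is GFP on the membrane protein, so it follows particles, while the antibodies follow spike. An unpurified preparation can also contain shed spike, which absorbs antibody invisibly, and fluorescent material without spike. However, 150 µg/mL is about 1 µM IgG, and exhausting it would take very roughly hundreds of micrograms of spike per mL, which is unlikely even after concentration. Fluorescent debris should mostly leave in the wash, and your mock signal, just 2% of the maximum, shows that little sticks without ACE2.

During preincubation, antibodies could also cross-link particles into clumps that wash away, lowering the median without covering the receptor site. That would have to remove most of the usable particles to explain A or B. With ten other anti-spike antibodies leaving about half the signal or more, direct blockade is the likelier explanation.

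On the cells, particles can stay at the surface or be internalized at 37 °C, and both contribute fluorescence without any need for fusion. The final number therefore measures ACE2-dependent cell association. It can miss antibodies that neutralize after attachment, which limits what you can say about the other ten but does not count against A and B, since strong ACE2 blockade is a good predictor of neutralization.

Subtracting the mock background gives a window of 10,000, of which A leaves 500 and B leaves 1,500. Report 95% inhibition of ACE2-dependent particle binding for A and 85% for B, both at 150 µg/mL, against less than about 52% for the others. Take A and B forward, with A as the provisional lead. One high concentration does not rank potency, so their development as reference reagents should include titration and a pseudovirus neutralization assay before you assign neutralizing values.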